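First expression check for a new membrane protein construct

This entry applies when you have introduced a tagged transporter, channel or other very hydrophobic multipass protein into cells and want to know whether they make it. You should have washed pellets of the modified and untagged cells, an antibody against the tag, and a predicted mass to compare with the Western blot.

1. Treat pellets with DNase I to reduce viscosity, then add an equal volume of room-temperature 2× Laemmli buffer.
2. Hold half at room temperature and half at 37°C for about 45 minutes. Even 37°C can make one hydrophobic protein undetectable while others blot normally, though how often is unknown.
3. Blot equal amounts beside matching untagged controls, expose long, and choose the clearer condition for each protein.
4. Never report absence from warmed samples alone. First try a fresh pellet at room temperature, because the loss may be permanent.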